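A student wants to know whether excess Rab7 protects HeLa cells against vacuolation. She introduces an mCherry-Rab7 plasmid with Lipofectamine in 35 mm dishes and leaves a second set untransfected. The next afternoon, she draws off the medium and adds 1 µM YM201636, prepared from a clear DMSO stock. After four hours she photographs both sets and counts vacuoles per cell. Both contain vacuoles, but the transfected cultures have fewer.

Vacuole counts arise from two things together: how much dissolved inhibitor reaches PIKfyve, and how the cells' endosomes and lysosomes respond.

**1. What besides Rab7 could explain the difference?**

The transfected cells may have received less drug. Drawing off the medium once leaves traces of transfection reagent, with which YM201636 can readily precipitate. Only one set contained reagent, so the loss would mimic protection. A clear stock says nothing about what happens in the dish. Nor do vacuoles prove full delivery, because a tenth of her dose already has mild effects in HeLa at four hours.

**2. How should she treat the next cultures?**

The essential change is to wash at least three times before dosing, even a day after transfection. She should warm at least 8 mL of complete medium per dish and make up the drug in a portion that has had no contact with reagent. After removing the old medium, she gently adds about 2 mL of drug-free complete medium, rocks the dish and aspirates. She does this three or more times, never allowing the cells to dry, and gives vehicle and untransfected dishes the same washes. She then adds drug or vehicle medium, starts the timer and returns the dishes to the incubator.

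**3. How can she judge whether that was sufficient?**

Three washes is a working precaution based on an unquantified observation, so she needs her own checks. Just after dosing and again before photography, she should search for crystals or particles absent from the transfected vehicle dish. She should also split one batch of drug medium between mock-transfected and untransfected cells. Precipitate, or less vacuolation after mock transfection, means repeating with extra washes before considering a higher dose. If the Rab7 effect survives, she can seek confirmation with apilimod at about 30 to 100 nM for four hours.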